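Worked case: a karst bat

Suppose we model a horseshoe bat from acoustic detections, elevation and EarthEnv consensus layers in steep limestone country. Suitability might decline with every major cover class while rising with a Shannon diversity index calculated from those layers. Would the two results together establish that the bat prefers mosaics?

Both results draw on numbers sensitive to more than vegetation. When one incidental quantity feeds two measurements, they can appear to corroborate each other. In ageing brains, large ventricles possibly do this by diluting spinal fluid proteins while also contaminating MRI signals.

The shared quantity here would be disagreement among source maps. It both flattens class scores and raises diversity, so continuous but poorly mapped forest could be taken for patchwork and left unprotected.

Mosaic preference is therefore not established. Consensus values confound cover with agreement, and suitability that falls with nearly all classes may be following uncertainty. Calculate the maximum land class value per pixel, omitting open water, and map it alongside suitability. Where suitable sites fall low against the background, suspend claims about edges or avoidance, and inspect independent, finer imagery. Another index from the same layers cannot decide the matter.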